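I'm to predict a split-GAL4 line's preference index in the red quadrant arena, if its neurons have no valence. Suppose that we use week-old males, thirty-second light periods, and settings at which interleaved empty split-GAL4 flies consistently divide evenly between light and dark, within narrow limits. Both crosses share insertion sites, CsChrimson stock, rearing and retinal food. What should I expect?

I want to say zero, which treats the rest of the procedure as doing nothing. Where a procedure has effects of its own, that assumption hands them to the target. Empty split-GAL4 flies can be attracted to red light even when empty conventional GAL4 flies aren't, and then neutral neurons score positive, while aversive ones may score zero.

That requires a matched baseline away from zero, however. Mine comes from the right kind of empty driver, with the same effector and treatment in the same sessions, and it shows no preference. Subtracting it would leave the estimate practically unchanged.

So I expect an index near zero, give or take sampling error. I'll run the groups as planned, reading a clearly positive score as approach and a clearly negative one as avoidance.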